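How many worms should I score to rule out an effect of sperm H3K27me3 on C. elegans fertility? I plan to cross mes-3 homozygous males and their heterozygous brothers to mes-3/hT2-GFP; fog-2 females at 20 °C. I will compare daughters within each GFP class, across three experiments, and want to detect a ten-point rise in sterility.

Best answer: People will worry about offspring genotype confounding this, but comparing within GFP classes handles that.

The difficulty is drawing a general negative from one background. When an effect needs an accompanying trigger, no sample size replaces it. Adding more well-fed hamsters to a short cold exposure does little to reveal hibernation, which food shortage brings forward. Your mothers may similarly lack a trigger, giving you a tight interval around a misleading zero.

This sterility reportedly needs maternal fem-2(ts) in addition to mes-3/+. The mechanism is unknown, and fog-2 remains unvalidated. Before calculating numbers, use mes-3(bn35)/hT2-GFP; fem-2(b245ts) mothers raised at 24 °C, mating and rearing at 15 °C. Across three experiments, unmarked sperm should leave most daughters sterile, including heterozygotes. Keep that positive control beside your design, and investigate background and temperature before reading fertility as zygotic rescue.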